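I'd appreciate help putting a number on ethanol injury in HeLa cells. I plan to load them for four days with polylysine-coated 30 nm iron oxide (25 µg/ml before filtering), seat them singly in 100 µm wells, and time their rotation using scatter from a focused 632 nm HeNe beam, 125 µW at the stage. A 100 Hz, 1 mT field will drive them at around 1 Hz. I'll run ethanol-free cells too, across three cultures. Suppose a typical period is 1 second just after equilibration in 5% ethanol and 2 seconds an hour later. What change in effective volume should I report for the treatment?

Your cells turn far more slowly than the 100 Hz field, so they experience a steady average magnetic torque balanced by viscous drag. With iron content and field fixed, the period is proportional to viscosity times effective volume. Both readings are taken after equilibration in ethanol, so at constant temperature its viscosity cancels.

Could the laser be causing the injury, given that iron oxide absorbs some red light? Even if a cell of 10 µm radius absorbed all 125 µW, conduction into the water would limit warming to roughly 2°C. Only a small fraction is actually absorbed, so the rise should be around a tenth of a degree or less. Unstained cells also absorb very little at 632 nm, making photochemical injury unlikely, and your ethanol-free cells receive the same illumination.

The period ratio therefore gives the effective volume ratio, which includes the extra drag from blebs and shape changes as well as swelling. Report a twofold effective volume, an increase of about 100% over the hour, alongside the ethanol-free values.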